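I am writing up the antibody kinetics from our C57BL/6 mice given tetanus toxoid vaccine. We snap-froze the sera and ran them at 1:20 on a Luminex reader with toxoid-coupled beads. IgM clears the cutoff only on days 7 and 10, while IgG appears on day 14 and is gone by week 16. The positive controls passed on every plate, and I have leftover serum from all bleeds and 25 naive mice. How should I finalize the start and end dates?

Taking those dates at face value could put onset too late and disappearance too early. Snap-freezing keeps complement active, and it can lower bead readings by a factor of about two to ten. Borderline bleeds then turn negative while strong controls still pass.

Choose early, peak, late and naive samples. Give one portion of each a single 30-minute incubation at 56°C before dilution, and leave another untouched. Titrate them side by side from 1:20 to 1:160 for both isotypes. A heated-to-unheated fluorescence ratio well above that of naive serum points to interference. Do not settle for a higher dilution, which can bring back strong IgG without revealing weak IgM.

Not every group sees a gain, so check that heating really widens the gap between weak samples and negatives, and that heated signals decline steadily on dilution. If so, repeat the whole series heated, most likely at 1:20. Your old thresholds may now be too low, so derive new ones from all 25 naive sera, prepared the same way, as the mean plus three standard deviations per isotype. Read your dates from that run.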